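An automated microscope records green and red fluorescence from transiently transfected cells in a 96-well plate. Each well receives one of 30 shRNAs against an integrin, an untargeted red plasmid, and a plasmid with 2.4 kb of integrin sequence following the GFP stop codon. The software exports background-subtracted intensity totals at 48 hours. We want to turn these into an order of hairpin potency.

Start with what produces the signal. Green intensity G reflects plasmid delivery, the reporter's baseline brightness and the fraction of expression surviving silencing. Red intensity R tracks delivery. Dividing by the same reporter's empty-vector values, G₀ and R₀, therefore gives:

Knockdown (%) = 100 × [1 − (G/G₀)/(R/R₀)].

Delivery and brightness cancel, but surviving expression depends on the site's surroundings as well as the hairpin. Kilobase-long inserts can leave extra fluorescence, especially when the site is far from GFP, perhaps through folding or continued translation after cleavage. Neither control undergoes that cleavage, so neither cancels the effect. It arises in the cell, and a camera inherits it just as a cytometer would.

The distance trend is too scattered to correct numerically, so the construct must change. Build separate reporters holding about 400–650 bp each, with sites close to the GFP stop codon. Image each hairpin with its matching reporter and apply the formula using that reporter's controls. The best length is not established, so check the leaders against endogenous integrin RNA.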